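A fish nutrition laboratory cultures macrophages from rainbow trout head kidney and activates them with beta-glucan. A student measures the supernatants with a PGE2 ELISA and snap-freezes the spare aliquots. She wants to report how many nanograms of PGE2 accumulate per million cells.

Question 1. How do her readings arise?

The kit infers concentration from antibody binding. Activated macrophages release several cyclooxygenase products, and any that the antibody recognizes are counted as PGE2. This probably explains why such kits can read high. Her data can show changes in overall prostaglandin output, but may overstate the mass of PGE2.

Question 2. How should she obtain that mass?

She should use isotope-dilution liquid chromatography with tandem mass spectrometry. She adds 3 ng of PGE2-d4 to 1 mL before lipid extraction and confirms with authentic standards that PGD2, which shares the PGE2 transition, elutes separately. A standard curve converts the PGE2/PGE2-d4 area ratio into nanograms. She scales this to the whole culture volume and divides by the cell count in millions.

Question 3. Must her kit be wrong?

No. Reports are inconsistent, and trout cells may release a different lipid mixture from mammalian cells. She should divide the ELISA result by the mass spectrometry result for matching aliquots. Ratios around one support the kit for these cells and this stimulus.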